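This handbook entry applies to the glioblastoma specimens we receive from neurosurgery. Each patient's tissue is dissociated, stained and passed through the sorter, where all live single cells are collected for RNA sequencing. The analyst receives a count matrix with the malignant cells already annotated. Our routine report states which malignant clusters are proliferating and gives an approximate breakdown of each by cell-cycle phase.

Use Seurat's default scoring. It can call most cells G1 when purified S-phase cells from a distant system, such as mouse embryonic stem cells, are scored alone. Our specimens are human tumors collected without selection by phase, the kind of material the default markers came from, so paired DNA sequencing and custom markers are unnecessary.

1. Remove damaged cells and doublets, because sparse or mixed profiles distort gene-set scores.
2. Run NormalizeData, so that sequencing depth does not dominate the comparison.
3. Run CellCycleScoring with the S and G2/M lists in cc.genes.updated.2019. Score all malignant clusters together, because control genes are chosen from average expression in the cells supplied.
4. Accept the usual labels. Cells with two negative scores are called G1, and the rest take the phase with the higher score.
5. Plot MKI67, TOP2A and MCM2, because proliferating clusters should visibly express them.
6. Report approximate fractions per cluster. Write G1 as "G0/G1", because the scores cannot distinguish resting cells from those in G1.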